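Can an experiment work too well? Consider prostate cancer cells treated with a hormone blocker. Under mild stress, knocking down their androgen receptor slows the bundling of RNA into granules. Under the customary severe stress, that defect vanishes, probably overwhelmed by the stimulus.

Or consider immune cells offered coated beads. Presented on a pipette, weakly and strongly appetising coatings both get eaten. Only when the beads float freely does the gap show, possibly because nothing presses them against the cell. In both cases, making success easy hides a shortfall.

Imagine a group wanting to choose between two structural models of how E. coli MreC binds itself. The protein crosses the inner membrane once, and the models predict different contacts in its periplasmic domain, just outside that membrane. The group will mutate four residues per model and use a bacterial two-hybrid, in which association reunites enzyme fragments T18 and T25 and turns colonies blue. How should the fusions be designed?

Keeping the protein whole seems most faithful, but its natural setting may supply the same sort of assistance as severe stress or a guiding pipette. The membrane might concentrate the fusions, or resident proteins might link them. Although neither account is proven, full-length mutants can remain strongly blue with a damaged interface. Both models could then appear wrong.

The group should deliberately put the domain in the wrong compartment. Residues 33–367, lacking the anchor and given no signal peptide, stay in the cytoplasm. T18 and T25 belong at the N-terminus, and every mutation belongs in both fusions. After establishing that the wild-type domain gives strong colour and empty vectors don't, the group should see which model's mutations reduce it, counting only those whose proteins are still present on an immunoblot.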